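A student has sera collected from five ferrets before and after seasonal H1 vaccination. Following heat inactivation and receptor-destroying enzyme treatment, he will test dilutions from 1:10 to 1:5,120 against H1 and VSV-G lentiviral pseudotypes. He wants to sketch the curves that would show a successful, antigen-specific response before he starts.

The sera come from ferrets, which matters for VSV-G.

**1. Should he sketch a flat control?**
He cannot assume one. Treated ferret serum can still block VSV-G nonspecifically, so infectivity may start low and rise with dilution.

**2. What should he try instead?**
He should start with RdPro, an RD114-derived envelope. With mouse sera, either would do.

**3. How does he confirm the choice?**
Evidence is scant, so he should titrate several paired sera against both envelopes, accepting one that matches no-serum wells within replicate scatter and shows no trend. The sketch comes afterward.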